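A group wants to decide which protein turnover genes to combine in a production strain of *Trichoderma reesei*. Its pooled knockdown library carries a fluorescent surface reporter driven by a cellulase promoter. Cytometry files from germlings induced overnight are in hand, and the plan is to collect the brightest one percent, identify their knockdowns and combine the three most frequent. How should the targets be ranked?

Begin with how a cell becomes bright. In a simple model, reporter is made at rate S, the cell can process it at a maximum rate C, and output is J = min(S, C).

Suppose a useful knockdown raises capacity to kC, with k > 1. Its advantage is then

R = min(S, kC) / min(S, C).

Early in induction, if S ≤ C, then R = 1. The brightest germlings would reflect size and noise, and target counts would mostly reflect starting abundance. Only when S exceeds C does R rise toward k. The ranking therefore needs cells that are secreting heavily, and by then they are mycelium, too large to sort.

The procedure follows. Induce pregrown library and parent on 2% cellulose for about 72 hours, digest the walls, and filter the protoplasts in 1 M sorbitol. They retain sortable fluorescence despite the reporter's surface targeting. Collect and regenerate those outshining the parent. Rank their targets by flask endoglucanase activity per unit of mycelial protein, relative to a marker-matched parent.

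This capacity model remains a hypothesis. Check whether a bright tail emerges across successive harvests.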